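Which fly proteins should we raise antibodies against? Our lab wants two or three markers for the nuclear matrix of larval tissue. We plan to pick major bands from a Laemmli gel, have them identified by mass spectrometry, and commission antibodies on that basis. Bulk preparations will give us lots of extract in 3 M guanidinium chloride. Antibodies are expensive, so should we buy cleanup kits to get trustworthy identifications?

Put the extract straight on the gel and flush the wells early in the run. For abundant fly nuclear matrix, this gives repeatable protein identifications, so the kits would cost money and time without being necessary for choosing antigens.

Keep every preparation at roughly 3 M so that the lanes carry similar salt. Boil 40 μl with 10 μl of 5× Laemmli buffer and load your normal amount. Set 80 V and watch for two things: a plug of precipitated guanidinium and dodecyl sulfate in the wells, and dye entering the stacking gel. Once you have both, turn the supply off, pipette the plugs out with running buffer and refill the gel compartment with fresh buffer. Run to the end and submit your bands.

This is a serviceable method, with no demonstrated advantage in recovery over cleanup. The plugs may take some protein with them, so you would have to test recovery before claiming that one candidate is more abundant than another. You only need confident identities, so choose your antigens from major proteins that recur across independent preparations.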